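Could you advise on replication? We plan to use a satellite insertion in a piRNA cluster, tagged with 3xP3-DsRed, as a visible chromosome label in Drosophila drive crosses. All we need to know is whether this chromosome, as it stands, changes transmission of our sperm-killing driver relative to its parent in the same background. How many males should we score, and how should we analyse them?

A strong promoter inside a cluster may render the local RNAs inactive, and such a marker can mask an insert's effect despite overexpression. Anyone asking what the satellite RNAs do should excise it before accepting a null. You, though, are asking about the marked chromosome itself. Any masking will be equally present in your later crosses, so test it as it is.

Start with at least ten males per genotype, treating each as a replicate. Obtain w, the ratio of driver to non-driver progeny, from heterozygous females. For a male with D driver and N non-driver offspring, calculate D/(D + wN). Adopt the label if the confidence interval for the difference between genotypes excludes any shift large enough to matter to you.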